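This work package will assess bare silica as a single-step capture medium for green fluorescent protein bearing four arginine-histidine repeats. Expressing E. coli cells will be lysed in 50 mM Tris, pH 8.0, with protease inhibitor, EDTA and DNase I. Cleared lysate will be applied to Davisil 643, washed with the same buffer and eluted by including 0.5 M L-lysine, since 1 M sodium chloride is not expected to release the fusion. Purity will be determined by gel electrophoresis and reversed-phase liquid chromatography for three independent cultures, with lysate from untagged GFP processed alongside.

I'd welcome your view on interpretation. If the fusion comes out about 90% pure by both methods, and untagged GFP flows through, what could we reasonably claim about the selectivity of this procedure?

Gel staining and chromatographic UV absorbance report relative protein abundance. A host protein could hide under the fusion, but would have to be abundant and match it in both size and hydrophobicity, which is unlikely. It would also appear in the lysine eluate from the untagged lysate. Neither purity figure reliably counts nucleic acids or endotoxin.

If the tag conferred no selectivity, tagged and untagged GFP would behave alike, and indiscriminate capture would give an eluate resembling the load. Untagged GFP flowing through rules out retention by GFP itself, while comparison with the load shows how much purity is owed to high expression.

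Protonated Tris can associate with silica and suppress weak binding, so it may contribute to purity. However, it is present equally for both constructs and cannot explain their difference. It merely makes the buffer part of the procedure being assessed.

The reasonable claim is therefore that, in 50 mM Tris at pH 8.0, bare silica captures GFP in a tag-dependent manner and lysine releases it at about 90% protein purity in one step. Starting purity and recovery should accompany that figure. The selectivity belongs to binding, washing and elution together, since some host proteins may remain on the silica.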